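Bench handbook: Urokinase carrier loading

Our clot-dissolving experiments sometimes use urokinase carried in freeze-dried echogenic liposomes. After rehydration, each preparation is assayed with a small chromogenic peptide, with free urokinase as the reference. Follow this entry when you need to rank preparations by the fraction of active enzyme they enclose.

1. Measure rates without (A) and with (B) excess PAI-1, a protein inhibitor. Enclosed enzyme may still cleave peptides, so lysis alone can undercount it.
2. Repeat after Triton lysis, giving C and D respectively, to remove the shielding.
3. Report 100 × B/A, with background 100 × D/C. Activity that escapes inhibition only before lysis is the result you want.
4. Validate locally, since this extrapolates from mixed tPA findings. Free urokinase should be almost fully inhibited. If C, corrected for Triton's effect on free enzyme, clearly exceeds A, B/A may read low.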